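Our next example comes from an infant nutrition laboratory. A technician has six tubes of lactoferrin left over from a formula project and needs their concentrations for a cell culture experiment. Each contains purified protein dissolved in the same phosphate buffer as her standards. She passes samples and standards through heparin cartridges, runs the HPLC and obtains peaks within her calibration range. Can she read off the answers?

These peaks come from protein that heparin has captured and released. In dairy foods, other ingredients can hold lactoferrin back and calcium can hinder capture. That is why we spike each product and, if recovery is poor, try pH 6.0 phosphate with urea, salt, EDTA and Tween 20. Laboratories have mixed results with foods, so check yours when you have one.

But what is in her tubes? They hold pure protein in the standards' own buffer, with no food to interfere. She should read the curve as usual, apply any dilution factor and label them.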